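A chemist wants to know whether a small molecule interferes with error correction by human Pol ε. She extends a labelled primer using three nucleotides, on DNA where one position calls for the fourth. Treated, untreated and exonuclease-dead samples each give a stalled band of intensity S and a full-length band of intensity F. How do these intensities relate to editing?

Molecules reaching the site either stall or pass, so percent bypass is 100F/(F + S). A several-hundredfold DNA excess makes this approximately a single-encounter probability.

Passing requires a wrong base to be inserted and then extended before removal. Inhibiting excision therefore raises bypass only where excision normally prevents it. At template C, with dGTP absent and other dNTPs at 200 µM, wild type already passes about as often as exonuclease-dead enzyme, chiefly inserting A. Inhibition would be invisible.

Hence use a unique A, G or T, withhold its partner and keep the rest at 200 µM. Findings vary among laboratories, so verify that the controls separate.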